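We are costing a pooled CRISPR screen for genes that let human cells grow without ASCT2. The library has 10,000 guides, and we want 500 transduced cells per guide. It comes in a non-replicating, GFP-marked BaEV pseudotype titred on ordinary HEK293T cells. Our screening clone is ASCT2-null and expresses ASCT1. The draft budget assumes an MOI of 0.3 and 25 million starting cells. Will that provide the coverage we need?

Entry events are approximately Poisson-distributed, with mean r × MOI, where r is efficiency relative to the titring cells. The transduced fraction is therefore f = 1 − exp(−r × MOI), and coverage is cells × f/guides. Your budget assumes r is near 1, but that titre reflects ASCT2. Human ASCT1, although good at fusion, may give r near 0.001, leaving under one cell per guide. That estimate rests on few clones, so pilot yours, subtract background and calculate r = −ln(1 − f)/MOI before budgeting. Alternatively, repackage the library with VSV-G and titre it on your clone.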